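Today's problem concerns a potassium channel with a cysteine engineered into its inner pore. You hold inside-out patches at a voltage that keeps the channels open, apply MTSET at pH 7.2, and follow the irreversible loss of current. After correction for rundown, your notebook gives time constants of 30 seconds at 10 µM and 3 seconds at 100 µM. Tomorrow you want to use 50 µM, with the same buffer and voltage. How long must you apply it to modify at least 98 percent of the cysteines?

A modification time constant can contain two contributions, one that shrinks as you add reagent and one that stays put. We write τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. The floor, τmin, can arise when bound reagent has to wait for the protein to expose the cysteine. At millimolar concentrations it can dominate, so that a tenfold dilution slows modification only about twofold.

Now look at your notebook. Ten times the concentration gave one tenth of the time constant. Plot τ against 1/C, and the line through those points passes through the origin. Any floor is negligible over this range, and tomorrow's concentration lies inside it, under the same conditions.

So go ahead with ordinary bimolecular kinetics. The rate constant is k = 1/(τC), or about 3,300 per molar per second. At 50 µM, τ = 1/(kC) comes to 6 seconds. Four time constants take you just past 98 percent, so apply the reagent for 24 seconds, or 30 for a comfortable margin.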